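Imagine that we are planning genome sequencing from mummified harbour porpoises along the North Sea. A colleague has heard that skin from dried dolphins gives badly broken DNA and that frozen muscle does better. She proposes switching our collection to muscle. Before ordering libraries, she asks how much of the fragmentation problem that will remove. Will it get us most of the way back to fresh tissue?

She should expect a partial improvement at best. In dolphins, the switch is enough to pass integrity requirements for PCR-free and degraded-input libraries more often. It is not enough to count on standard whole-genome or long-read sequencing. And you pay for it, because skin gives you more DNA, and cleaner DNA.

Now, that knowledge comes from mummified common dolphins in western Portugal and a single column kit. Some of the gap may reflect the rougher extraction that skin needs, and results are mixed from one lab to another. With a different species in a different climate, we have to measure our own gain.

Here is how. At each carcass, cut muscle from below and behind the dorsal fin. Take far more than one extraction needs, go into the deep layers, bag it and freeze it at −20 °C. With no freezer, fall back on 96% ethanol. Save some skin in 96% ethanol as well.

From a few porpoises, make four sets: frozen muscle, frozen skin, muscle in ethanol and skin in ethanol. Digest them all for the same time and run them side by side on a gel. Then amplify a long cetacean-specific target. Why both? Because that handsome DNA near the top of the gel could be bacterial. Stay with frozen muscle unless another set amplifies better.

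When you extract the rest, resist ranking them by concentration. It does not predict integrity, so size every one. Dolphin muscle gives anything from almost nothing to around 100 ng/µL, and below roughly 20 you should not reject a tube for its absorbance ratios alone. Try loading more tissue when you are short of DNA, and try deeper muscle when you are short of length.

So tell her to collect the muscle, budget for degraded-input libraries, and order PCR-free ones only for extracts that measure up.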